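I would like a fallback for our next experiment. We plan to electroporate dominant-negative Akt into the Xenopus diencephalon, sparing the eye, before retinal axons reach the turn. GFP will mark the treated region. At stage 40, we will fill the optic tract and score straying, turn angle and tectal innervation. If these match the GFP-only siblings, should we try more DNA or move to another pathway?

I would first ask whether your scores could register an incomplete failure. They all come out normal provided that some axons finish the journey and none wander. When a test demands so little, even an important component can seem unnecessary. Something comparable happens in bacterial colour tests for protein interaction, where weakened membrane proteins can look normal, possibly because crowding in the membrane keeps the signal saturated.

In your brains, the axons that pass the turn would keep the scores normal, while those that stop would count as neither stray nor misdirected. You could drop Akt despite having disrupted guidance. Reduced PI3K-Akt signalling can cause just such a partial stall, visible as a tract that narrows after the turn.

Your next step should therefore use the images you will already have. With their identities hidden, locate the turn by landmarks set in controls. Measure the perpendicular width there and the greatest width beyond it, then divide the second by the first for every well-filled brain. Control values should lie near 1. If the treated ratios are lower, check that this reflects thinning beyond the turn, with axons ending at it, and not merely spreading at the bend.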